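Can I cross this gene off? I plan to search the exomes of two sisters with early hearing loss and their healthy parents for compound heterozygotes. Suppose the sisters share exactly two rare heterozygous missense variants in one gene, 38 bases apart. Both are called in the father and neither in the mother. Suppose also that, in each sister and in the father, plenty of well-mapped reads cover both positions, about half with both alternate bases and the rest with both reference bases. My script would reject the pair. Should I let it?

Yes. A compound heterozygote needs a variant on each copy of the gene, and your two variants are on the same copy.

There is a situation in which I would overrule such a script. If a parent carries an allele that the pipeline leaves off the variant list, a rule demanding one call from each parent throws away the true gene, although the children's calls are correct. When a rejection depends only on a missing parental call, you should keep the siblings' shared pair and work out its origin afterward.

Your rejection has direct evidence behind it. Each read comes from one DNA molecule, so reads with both alternate bases put the variants on one chromosome. The remaining reads show that the other chromosome has neither. The healthy father has the same arrangement, which accounts for both variants in his daughters. Finding an overlooked allele in the mother would not alter the phase you can see in the sisters themselves.

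Let the script reject this pair as a compound heterozygote, and move on to your other candidates.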